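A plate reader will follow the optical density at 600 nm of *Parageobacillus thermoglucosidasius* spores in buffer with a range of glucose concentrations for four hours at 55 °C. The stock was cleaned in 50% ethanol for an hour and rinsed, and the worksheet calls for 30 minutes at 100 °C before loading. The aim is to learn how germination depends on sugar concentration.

Germinated spores scatter less light, so the fractional density drop is roughly p × d, where p is the fraction germinated and d is the drop at complete germination. But p depends on pretreatment as well as sugar. Ethanol or heating alone activates these spores, whereas ethanol followed by this heating leaves p at 0.05 or less despite rinsing. The drop would then be at most 0.05d, flattening the dose response.

Therefore, omit the heating and load after four water washes. Few strains have been examined, so include untreated, ethanol-only, heat-only and doubly treated wells from fresh spores.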